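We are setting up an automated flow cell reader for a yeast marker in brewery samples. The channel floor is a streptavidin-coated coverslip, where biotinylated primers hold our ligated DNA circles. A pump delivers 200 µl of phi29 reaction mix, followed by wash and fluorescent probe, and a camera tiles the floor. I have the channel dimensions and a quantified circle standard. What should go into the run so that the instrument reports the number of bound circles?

Put 15% PEG 4000 in the amplification reservoir. Your products grow on streptavidin glass just as they would on an open slide, and a conventional mix leaves them faint and sprawling, with multiple maxima. The camera will miss some, and segmentation will divide others. PEG gives approximately one bright, round object per bound circle, which compaction oligonucleotides fall well short of.

1. Combine 60 µl of 50% PEG 4000, 20 µl of 10× phi29 buffer, 5 µl of 10 mM dNTPs, 4 µl of 10 U/µl enzyme and 111 µl of water.
2. Pump this viscous mix in slowly, close the ports, and hold at 37 °C for two hours.
3. Flush twice, label, rinse and image. The products stay compact once PEG is gone.
4. Scale the average count per tile to the whole capture area.

The best concentration may differ on your coverslips, so run channels at 0, 10, 15 and 20% and look for the most numerous, brightest, roundest objects. Validate the total against circles loaded minus circles washed out, measured by junction-spanning digital PCR. Ligation and capture losses need their own calibration.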